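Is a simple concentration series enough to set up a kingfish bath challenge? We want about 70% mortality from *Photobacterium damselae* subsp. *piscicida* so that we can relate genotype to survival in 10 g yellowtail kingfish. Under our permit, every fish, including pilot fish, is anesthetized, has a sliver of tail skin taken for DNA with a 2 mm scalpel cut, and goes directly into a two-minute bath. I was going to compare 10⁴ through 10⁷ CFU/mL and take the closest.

Your DNA sampling leaves each fish with a fresh, uniform tail wound as it enters the bath. Brief dips give low, erratic mortality when kingfish skin is intact, apparently because the bacterium struggles to get in. Yours already have an entry site, so titrate as planned, with no further cutting. Use about 20 fish per tenfold step across two tanks, verify concentrations by plating, and euthanize moribund fish. Check that mortality climbs with dose in both replicates, and choose the concentration giving 60–80%. Keep the sampling and its timing identical in the main run.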